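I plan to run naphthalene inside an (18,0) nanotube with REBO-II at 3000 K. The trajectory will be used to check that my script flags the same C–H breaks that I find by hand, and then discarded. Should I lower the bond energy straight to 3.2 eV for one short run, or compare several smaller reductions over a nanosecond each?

Driving a reaction that hard makes me pause, because a stimulus that starts a process can ruin its product when overdone. In zebrafish, one pulse of the factor Etv2 switches on a blood vessel marker in muscle, whereas four leave essentially no marked cells, for reasons still unresolved.

The counterpart here is losing the hydrogen that caps a nanoribbon's edges. Ribbons need bonds near 3.8 eV, obtained with an attractive C–H exponent of 1.54 Å⁻¹, and at 3.2 eV your carbon may well curl into cages.

But that matters only if the answer depends on the product. You are comparing two counts of the same events, which should agree whatever shape the carbon takes. Use 3.2 eV, run until you have plenty of breaks, and check the script against those frames.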